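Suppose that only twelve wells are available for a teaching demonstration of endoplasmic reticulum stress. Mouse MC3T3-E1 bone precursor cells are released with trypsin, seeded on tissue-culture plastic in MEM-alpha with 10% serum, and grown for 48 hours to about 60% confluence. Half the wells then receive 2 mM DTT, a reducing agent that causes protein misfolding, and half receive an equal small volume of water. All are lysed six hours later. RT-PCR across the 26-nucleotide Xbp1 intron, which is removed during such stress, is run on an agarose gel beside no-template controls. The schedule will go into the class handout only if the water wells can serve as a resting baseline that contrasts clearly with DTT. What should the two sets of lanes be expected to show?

The water wells will be a useful baseline provided their IRE1, the enzyme that cuts Xbp1 RNA, is mostly quiet at lysis. Trypsin release and reattachment can stress cells briefly, but spliced Xbp1 messenger turns over within hours, so little trace should remain after two days. At 60% confluence in 10% serum, the cells are also unlikely to have exhausted their glucose or amino acids.

Their own secretory activity deserves more attention. MC3T3-E1 cells make collagen, and MEM-alpha often contains ascorbate, which supports its production. As these cells mature into osteoblasts, the folding load rises and Xbp1 splicing can increase without any drug. That programme mainly develops over days after confluence, however. Subconfluent cells at about 54 hours should have only modest basal splicing, enough for a faint band without erasing the contrast.

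Meanwhile, DTT oxidises in warm, aerated medium, and cells begin to recover as it disappears. Even allowing a half-life of two to three hours, 2 mM would stay at or above 0.5 mM for four to six hours. Splicing starts within the first hour, and the spliced message takes time to decay. The response could be past its peak at six hours, but it should remain well above baseline.

During the final PCR cycles, spliced and unspliced strands can pair to form a slower-running hybrid. This may add a third band wherever both forms are present, but it would not hide the shorter product. A 26-base-pair difference between short amplicons is readily resolved on the usual 2.5 to 3% agarose.

The water lanes should therefore show a dominant upper, unspliced band, with at most a weak lower one. The DTT lanes should show a strong lower, spliced band and a much reduced upper band, while the no-template lanes should lack both. With six wells per group, a clear contrast is very likely, and the schedule can go into the handout as written.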